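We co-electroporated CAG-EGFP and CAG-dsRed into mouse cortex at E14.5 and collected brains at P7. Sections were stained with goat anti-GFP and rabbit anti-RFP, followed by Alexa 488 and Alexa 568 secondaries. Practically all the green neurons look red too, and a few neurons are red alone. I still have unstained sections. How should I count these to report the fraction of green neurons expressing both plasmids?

Your red channel depends on a rabbit anti-RFP, and you mention no EGFP-only brain. Some of these antibodies recognize EGFP as well, which would give precisely your pattern: green neurons all turn red, while dsRed-only neurons stay red alone. Efficient co-electroporation looks similar, so counting these images cannot decide between the explanations.

The decisive step is to take EGFP-only tissue through your entire protocol, with all antibodies and identical microscope settings. Include dsRed-only tissue to confirm detection. Inspect green cells of every brightness. Red signal in EGFP-only tissue that vanishes when you leave out anti-RFP means you should replace that antibody and repeat both controls.

Meanwhile, image native dsRed in your spare sections without anti-RFP, remembering that faint cells may escape detection. Your existing slides cannot serve, because Alexa 568 overlaps dsRed emission.

Then set the red threshold from clean controls and divide double-positive neurons by all green neurons in each brain. The strength of this artifact in sections is not established, so your overlap may well prove real.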